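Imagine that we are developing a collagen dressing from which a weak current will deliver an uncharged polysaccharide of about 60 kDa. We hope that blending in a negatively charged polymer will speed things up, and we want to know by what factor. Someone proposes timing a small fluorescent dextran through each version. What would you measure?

I would add a neutral dextran near 60 kDa. In dilute crosslinked gelatin, large dextrans lag behind small ones, yet in gelatin-polyacrylate they lead, so a small tracer can understate the blend's advantage about threefold. Results vary from lab to lab, and collagen is another material, so take this as a reason to check. Run both sizes side by side in both dressings. Subtract field-off from field-on velocity, divide by the field, and form a between-gel ratio for each size. Base the dressing's design on the ratio from the cargo-sized tracer.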